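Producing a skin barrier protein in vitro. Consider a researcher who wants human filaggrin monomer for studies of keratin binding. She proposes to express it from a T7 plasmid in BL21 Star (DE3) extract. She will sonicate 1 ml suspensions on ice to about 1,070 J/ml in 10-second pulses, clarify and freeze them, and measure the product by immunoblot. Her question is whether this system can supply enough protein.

A faint band could wrongly persuade her that the system is unsuited to filaggrin, when her preparation would be limiting the yield. An input of 1,070 J/ml over-sonicates the cells. Extract made this way produces more protein after run-off, a warm incubation followed by a second centrifugation. The convention of omitting run-off for T7 expression in BL21 Star considers only the strain and overlooks the energy.

To salvage such a lysate, clarify it, keep it at 37°C for 1 hour, and centrifuge at 12,000 RCF for 10 minutes at 4°C. The supernatant is then frozen. Yield rises, although how closely it approaches that of a well-made extract is unsettled. Removal of interfering nucleic acids or debris is a plausible but unproven explanation.

Prevention is simpler. Filaggrin yield is best at about 540 J/ml without run-off, both in this strain and in Rosetta-gami B (DE3) pLacI. She should therefore halve her energy, freeze directly after clarifying, and judge the system on that extract, keeping run-off for any batch that receives the higher dose.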